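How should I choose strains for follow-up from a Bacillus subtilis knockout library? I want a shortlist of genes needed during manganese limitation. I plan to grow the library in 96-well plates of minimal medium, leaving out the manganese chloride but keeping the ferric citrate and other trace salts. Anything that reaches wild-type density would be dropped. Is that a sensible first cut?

That cut could lose real hits, given your ferric citrate. In Staphylococcus aureus, ΔrsaC grows poorly when manganese, iron and zinc are absent, and 1 µM of either manganese or iron reverses the defect. Iron might fill in for manganese in certain enzymes, or the defect might arise only when both metals are short.

To see whether this carries over to Bacillus, pilot wild type and a suspected manganese-sensitive knockout. Preculture overnight in a base lacking all three metals. Dilute 1:100 into base alone, base with each metal separately at 1 µM, and your planned medium. If manganese rescues a defect that also shrinks with iron or your trace salts, screen without iron. If the defect survives in your medium, that clears the medium for that knockout only.

Keep hits that both metals rescue. Then test specificity under calprotectin in defined medium, asking whether the defect worsens without manganese importers, relative to the importer-deficient parent, and whether a manganese-starvation reporter signals more strongly.

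Put an iron-free plate set into the screen before dropping anything.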